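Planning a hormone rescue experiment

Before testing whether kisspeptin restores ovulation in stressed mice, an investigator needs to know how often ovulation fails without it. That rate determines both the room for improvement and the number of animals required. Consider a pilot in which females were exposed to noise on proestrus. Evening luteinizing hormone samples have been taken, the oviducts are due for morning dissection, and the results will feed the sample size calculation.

Oocytes remain in the ampulla only temporarily. A mouse that ovulated early can therefore show flat evening hormone levels and empty ampullae, inflating the apparent number available for rescue. Whenever an ampulla is empty, tease open the whole oviduct and record oocyte number and position. Treat oocytes further down as suggesting early ovulation. Base the calculation on the fraction of mice with two fully searched, empty oviducts, remembering that some could be delayed. Early ovulation is sparsely documented and varies among cohorts, so estimate its frequency in the pilot itself.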